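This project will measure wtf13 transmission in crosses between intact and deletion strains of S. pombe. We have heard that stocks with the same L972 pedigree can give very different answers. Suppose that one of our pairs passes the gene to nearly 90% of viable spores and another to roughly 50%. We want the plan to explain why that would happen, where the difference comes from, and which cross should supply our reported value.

A known cause of this pattern is wtf18-2, a spontaneous allele of the antidote-only gene wtf18 found in some supposedly isogenic stocks. Reference wtf18 does not counter the wtf13 poison. The variant does, because its sixth and last exon matches the driver's. Removing one seven-residue repeat or reverting the C-terminus abolishes that protection.

Only spores that inherit the allele are protected. When both parents carry it, every spore does, and wtf13 transmission is about half. When only the driver parent carries it, transmission is about three quarters, and without it the figure is nearly nine tenths.

The allele's origin is less certain than its action. It appeared during routine strain building, probably by gene conversion from wtf13 during a cross. That route is unproven, and the change might have occurred during mitotic growth. We therefore cannot clear a stock on the grounds that it has only been re-streaked.

We will proceed as follows.

1. We will prepare DNA from each of the four actual parents, and amplify the wtf13 locus and its closest antidote-only paralogs with unique flanking primers.

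2. We will Sanger-sequence the complete genes and align them to the reference and to wtf13, recording driver-like tracts, repeat counts and C-terminal residues in the last exon.

3. We will delete wtf18-2 from every parent that has it. Pairs with reference alleles will be crossed unchanged.

4. We will score viable spores from the original and corrected pairs, and calculate the fraction inheriting wtf13 with a binomial interval. We expect deletion to restore nearly nine tenths.

5. If a pair stays near half without wtf18-2, we will not call its gene inactive, since something else could be suppressing it. We will test that copy at ade6 in S. kambucha, alongside an empty vector.

Our reported value for native drive will come from parents confirmed to lack wtf18-2, with their wtf18 genotypes stated.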